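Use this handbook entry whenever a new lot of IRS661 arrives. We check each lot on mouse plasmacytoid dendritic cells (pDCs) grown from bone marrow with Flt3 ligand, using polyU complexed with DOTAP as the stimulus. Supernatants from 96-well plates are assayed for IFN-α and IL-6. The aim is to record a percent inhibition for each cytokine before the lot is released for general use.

1. Set aside the traditional 15-mer control. At 1 µM it can trigger both cytokines alone and increase polyU-induced IL-6, making a lot seem more potent. Only one laboratory's evidence supports this, but agonist-free wells let you check. Repurification is unlikely to help.
2. Obtain an IRS661 scramble, preferably one already tested. Match the 20-base length, composition and complete phosphorothioate backbone, because the chemistry itself can affect responses. Eliminate the 5′ inhibitory motif and avoid creating CpGs or guanine runs, which can be active.
3. Dose both oligos at 1 µM. Revalidate after any increase, because backbone inhibition can emerge.
4. Plate vehicle, scramble and antagonist with medium, DOTAP alone and polyU complexes. The first two conditions expose stimulation by the oligo.
5. Assay both cytokines everywhere, because a stimulatory control can look inert on polyU-induced IFN-α.
6. Require the scramble to give baseline values without polyU and vehicle-level values with it, across independent cultures. Replace it if it stimulates and titrate down if it inhibits, since either biases the comparison.
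7. Record 100 × [1 − (antagonist / vehicle)], first subtracting unstimulated vehicle from both. Repeat against the scramble to detect remaining bias.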